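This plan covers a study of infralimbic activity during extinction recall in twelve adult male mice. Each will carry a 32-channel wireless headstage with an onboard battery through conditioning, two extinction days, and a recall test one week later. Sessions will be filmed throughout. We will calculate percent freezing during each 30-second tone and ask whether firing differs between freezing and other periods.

Enrollment will wait until freezing proves scorable. Headstages can cause nose-down propping even in adult males, and neither motion thresholds nor manual posture review can then separate freezing from rest. Because tolerable loads are unknown, habituated, unconditioned pilot mice will undergo session-length filming from the side, both equipped and unequipped.

If equipment produces propping or immobility exceeding daily variation, we will reduce the load and repeat. If uncertain bouts still occur often, an identically trained, device-free group will provide all freezing data, and firing will be compared between tones and baseline.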